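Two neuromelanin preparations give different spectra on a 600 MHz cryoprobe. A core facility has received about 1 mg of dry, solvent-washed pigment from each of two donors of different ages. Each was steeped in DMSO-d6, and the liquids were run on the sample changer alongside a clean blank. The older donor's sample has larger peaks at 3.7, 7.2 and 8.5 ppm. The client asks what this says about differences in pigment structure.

The difference may come from compounds loosely carried by the pellets. Only around 5% of neuromelanin dissolves, so these traces loom large in a first extract. A blank never contains them, and a cryoprobe amplifies them along with everything else. Establish which peaks survive re-extraction before comparing donors.

1. Recover each original pellet and add 0.7 mL of fresh DMSO-d6. Stir very slowly for 48 hours. Sonication is not needed, and its effects on the pigment are unknown.
2. Centrifuge, draw off only clear liquid, and save the solid.
3. Use WATERGATE suppression and 1.5 Hz line broadening. Around 8,000 scans suit 400 MHz, so reduce that number as the signal-to-noise ratio at 5.1 ppm allows.
4. Continue until each pellet has been re-extracted two or three times, holding settings constant. This is the decisive step. Expect dolichol at 1.6, 2.0 and 5.1 ppm to remain, while the 7.2 ppm peak and probable protein signals at 3.7, 4.6 and 5.5 ppm disappear.
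5. Acquire water-suppressed DOSY, initially with 32 gradient strengths, 2 ms gradients and a 200 ms diffusion time. Flag anything outrunning the 5.1 ppm signal, watching 6.5, 8.2 and 8.5 ppm especially.
6. Confirm dolichol by its COSY correlation between 5.1 and 2.0 ppm and its HSQC correlation from 5.1 ppm to carbon near 125 ppm. Signals at 0.85 and 1.2 ppm indicate other, saturated chains.
7. Convert each diffusion coefficient D to a radius, r = kT/(6πηD), and a molar mass, M = (4/3)πr³ρN. Use Boltzmann's constant k, absolute temperature T, Avogadro's number N, viscosity η of 2.2 mPa·s at 25 °C, and assumed density ρ of 1 g/cm³, in consistent units. Expect roughly 1 to 50 kDa for spheres.

Compare only persistent, slowly diffusing signals. They chiefly describe lipids and cannot quantify melanin. They also do not prove covalent attachment, since free dolichol diffuses like the smallest components.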